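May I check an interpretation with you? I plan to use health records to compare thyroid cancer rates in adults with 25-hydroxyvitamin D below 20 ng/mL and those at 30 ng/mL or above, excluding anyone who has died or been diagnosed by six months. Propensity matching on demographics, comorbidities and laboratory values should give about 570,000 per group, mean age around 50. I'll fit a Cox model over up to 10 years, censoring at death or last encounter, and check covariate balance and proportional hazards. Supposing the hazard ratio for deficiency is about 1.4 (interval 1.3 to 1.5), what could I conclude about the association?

Let's first consider who leaves the risk set. Deficient adults probably die sooner, which removes chances for diagnosis. But censoring at death also removes their later person-time, so our Cox model estimates the diagnosis rate among those still alive. Unequal mortality alone doesn't bias that rate.

To manufacture 1.4 through selective deaths, we would need something like the removal of nearly 30% of the reference group's would-be cases, beyond any removal in the deficient group. At a mean age of 50, with most people surviving and thyroid cancer only weakly tied to the main causes of death, that is implausible. For absolute risks, we should still treat death as a competing event.

We might also wonder about unequal scanning. Both groups had vitamin D measured and are matched on comorbidities, and nothing in our entry rules favours imaging in either. Some difference could remain, so comparing ultrasound rates would help explain the association.

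Provided the balance and proportional hazards checks pass, we can conclude that deficiency is associated with about a 40% higher rate of diagnosed thyroid cancer, plausibly 30 to 50%, among matched adults alive and undiagnosed at six months. The absolute excess will be small, and this does not establish causation or a benefit from supplements.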